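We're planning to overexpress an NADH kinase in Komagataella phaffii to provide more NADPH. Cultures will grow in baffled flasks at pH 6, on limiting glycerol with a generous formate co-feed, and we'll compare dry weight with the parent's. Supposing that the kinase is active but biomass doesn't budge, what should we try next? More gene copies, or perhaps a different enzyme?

Best answer: Both ideas would send more reducing power into cells whose feed can impair respiration. When an intervention carries a penalty that grows with its benefit, pushing harder may just enlarge both.

Formate inhibits cytochrome c oxidase, encouraging reactive oxygen species (ROS), and your kinase's NADPH might add to the burden. You could work through several functional constructs and decide that none helps. For Komagataella this is only a hypothesis. It rests on one Yarrowia lineage, and other labs variously find that extra NADPH lowers or raises ROS.

So first check whether the kinase is creating enough oxidative stress to cover up its own contribution. Take at least three clones each of the parent and your existing strain, and grow them with and without the scavenger butylated hydroxytoluene. Start at 10 mg/L, keep solvent equal, and use less if the parent is inhibited. Compare ROS using dichlorofluorescin diacetate.

Look for a gain peculiar to kinase plus scavenger, proportionally larger than the parent's response and ending above the treated parent. If you find it, keep the present construct, add cytosolic superoxide dismutase or glutathione reductase, and measure growth and ROS again, because individually helpful redox enzymes can raise ROS when combined.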